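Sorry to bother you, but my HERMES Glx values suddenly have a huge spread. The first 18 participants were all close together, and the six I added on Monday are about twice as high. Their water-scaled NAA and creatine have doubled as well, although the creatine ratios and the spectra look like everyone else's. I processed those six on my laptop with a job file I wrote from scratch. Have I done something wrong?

It's very likely a water-scaling difference in the new processing, and your data should be fine. When everything doubles against water but the creatine ratios stay put, the metabolite fits are sound and the change lies in the water reference or how it's applied.

My first suspect is the water file in the new job. Check that it points to the same kind of unsuppressed scan as before, in the same field and export format. Water at TE 80 ms has only about half the signal of short-TE water, so swapping them without the right relaxation correction could give just this jump. In Osprey, compare the files_ref and files_w entries in particular.

Next, check that you're comparing the same quantity. Raw water-scaled and tissue-corrected values can differ substantially, and a job written from scratch may have skipped segmentation or used different relaxation defaults. Match the settings and the output column. The third possibility is a different software version or basis set on the laptop, since summing rather than averaging HERMES sub-spectra can introduce a factor of two or four. Copying over the original installation fixes that.

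The quickest test is to run one of the first 18 on your laptop with the new job file. If their values double, it's the processing. Then run them there with the original job file, changing only the paths. If the values return to normal, the job file is responsible, and if they stay high, it's the installation.

If that participant doesn't double, look at the six new water scans themselves, comparing TE, TR, averages, voxel size and receiver gain with an older one. Creatine ratios remain usable while you sort that out.

Once you've found it, rerun all 24 together with one job file and one software version, rather than halving the six by hand, as the factor may not be exactly two. Keep that file as your template for future participants.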